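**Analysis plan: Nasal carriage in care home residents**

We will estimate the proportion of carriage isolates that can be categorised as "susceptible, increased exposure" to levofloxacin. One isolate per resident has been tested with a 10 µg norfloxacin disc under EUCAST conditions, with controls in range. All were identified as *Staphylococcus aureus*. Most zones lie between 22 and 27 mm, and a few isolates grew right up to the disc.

Apply the standard 17 mm cutoff, and classify every isolate at or above it as "susceptible, increased exposure" to levofloxacin. This includes those at 22–25 mm, which need no additional testing.

Such diameters would be a concern in a species whose zones are normally much larger. *S. pettenkoferi* typically gives about 36 mm, and limited evidence shows that resistant isolates can pass at 22–25 mm. There, a pass far below the usual size calls for a levofloxacin minimum inhibitory concentration. Our isolates are *S. aureus*, for which the screen is well validated, and these readings lie within their main cluster. The ordinary inference therefore stands.

Isolates below 17 mm will be tested directly against levofloxacin, because resistance to norfloxacin alone can occur. They will take the category given by that test.

We will add the isolates that pass the screen to those that qualify on direct testing, then divide by all isolates with a result. We will report this proportion with a 95% confidence interval that allows for clustering within homes.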